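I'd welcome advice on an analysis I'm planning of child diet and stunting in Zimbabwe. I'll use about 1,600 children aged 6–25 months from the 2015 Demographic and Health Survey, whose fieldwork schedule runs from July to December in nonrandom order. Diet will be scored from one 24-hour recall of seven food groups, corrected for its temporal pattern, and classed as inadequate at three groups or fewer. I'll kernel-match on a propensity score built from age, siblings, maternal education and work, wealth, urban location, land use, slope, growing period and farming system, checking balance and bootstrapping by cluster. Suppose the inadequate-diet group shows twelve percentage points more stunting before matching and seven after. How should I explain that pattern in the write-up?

My first thought is that nonrandom fieldwork could leave the matched groups interviewed in different months. But the diet score is already corrected for timing, and height accumulates over many months, so stunting moves slowly. Suppose, roughly, that stunting differed by five points between early and late fieldwork, and the groups still differed by twenty points in their share of late interviews. That would produce only one point of bias against a gap of seven. I'd check month balance without expecting it to change the answer.

Next I set one day's recall against a lifetime of growth. Daily variation will misclassify children, tending to weaken the association, while unmeasured illness, sanitation or birth size could inflate it. Neither undermines the comparison, but both limit a causal claim.

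I also wonder how precise seven is. Assuming roughly 400 adequately fed children, 1,200 others and stunting near 30%, I get a standard error of around three points with clustering and matching. The interval might run from about one to thirteen.

Provided balance and overlap are good, I'd give the straightforward explanation: children with inadequate diets also tend to come from disadvantaged households, and measured differences account for a net five points of the crude gap. I say net because younger children usually have both narrower diets and less stunting, so matching on age probably pushes the other way. I'd write that inadequate dietary diversity remained associated with seven percentage points more stunting among comparable children, giving the bootstrap interval and noting that this is consistent with a dietary contribution, although residual confounding remains possible.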